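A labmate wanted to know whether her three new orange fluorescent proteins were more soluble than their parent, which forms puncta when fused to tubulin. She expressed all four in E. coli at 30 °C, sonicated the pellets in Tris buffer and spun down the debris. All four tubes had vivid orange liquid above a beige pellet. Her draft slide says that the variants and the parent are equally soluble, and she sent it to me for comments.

I would change the slide to "extractable by sonication, solubility undetermined." Orange color shows that a protein has folded and matured, which it can do while aggregated. The sonicator may have broken those clumps finely enough to survive the spin, erasing the very difference she wants to see.

I suggested repeating the experiment with matched replicate cultures, adding mEGFP and an empty vector. She should gently mix each gram of cells with 4 mL of B-PER detergent reagent, rock at room temperature for 15 minutes and leave the sonicator off. After 10 minutes at over 20,000 × g, she should resuspend the pellet in the same reagent at the supernatant's volume. The number to compare is the fraction of background-corrected fluorescence found in the supernatant. Gaps smaller than the replicate variation are ties.

Since other groups have had mixed results, she should sonicate a portion of each culture too. If mEGFP extracts fully either way but the parent extracts well only with sonication, aggregation is likely. Any winner still needs size-exclusion chromatography and testing in mammalian cells.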